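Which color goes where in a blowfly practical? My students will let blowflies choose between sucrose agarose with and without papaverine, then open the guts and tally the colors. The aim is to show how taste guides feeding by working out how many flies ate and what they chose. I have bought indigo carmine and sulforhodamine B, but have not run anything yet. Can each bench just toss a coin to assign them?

Have every bench add sulforhodamine B (0.5 mg/mL) to the papaverine food and indigo carmine (0.25 mg/mL) to the plain sucrose. Skip the coin toss, because indigo carmine becomes less visible as it sits with papaverine. Benches using that combination could miss papaverine meals and conclude that flies were both fussier and less willing to eat than they were. Include a separate red-versus-blue sugar dish to reveal dye preference. This advice rests on a qualitative observation, so preview it by keeping blue food, with and without papaverine, from preparation time until class would end.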